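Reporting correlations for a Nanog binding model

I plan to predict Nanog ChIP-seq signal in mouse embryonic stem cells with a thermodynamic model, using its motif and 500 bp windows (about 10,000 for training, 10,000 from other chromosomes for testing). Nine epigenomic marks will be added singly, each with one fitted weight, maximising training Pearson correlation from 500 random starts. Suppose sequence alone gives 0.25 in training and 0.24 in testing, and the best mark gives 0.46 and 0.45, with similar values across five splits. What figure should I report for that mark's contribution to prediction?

I start with where the signal comes from. Nanog-bound chromatin is crosslinked, sheared, immunoprecipitated, sequenced and counted in windows. Compact chromatin and poorly mappable sequence are partly lost along the way, and the mark's assay may share those losses. Some of the correlation could therefore reflect accessibility or recovery. That would matter for a claim that the mark recruits Nanog, but my target is the measured ChIP-seq signal, so it still counts as prediction.

Next the counts enter the fit, where an extra weight could improve the correlation even if the mark were noise. With 10,000 windows, one useless parameter should add roughly 0.0001 to the explained variance, whereas I see about 0.14. The 500 starts only search the same small parameter space more thoroughly. Any fitted noise is then left behind when I move to other chromosomes, and the gain is 0.21 in both training and testing.

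Finally, I pick the best of nine marks, which could flatter the winner. The sampling error of each test correlation is roughly 0.01, so selection might add about that much, far short of the gain seen across five splits.

I would report an increase of 0.21 in held-out Pearson correlation, from 0.24 with sequence alone to 0.45 with the mark, giving the mean and spread of that paired difference over the five splits. I would describe it as the predictive improvement over the motif-only model for the best of nine marks tested.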